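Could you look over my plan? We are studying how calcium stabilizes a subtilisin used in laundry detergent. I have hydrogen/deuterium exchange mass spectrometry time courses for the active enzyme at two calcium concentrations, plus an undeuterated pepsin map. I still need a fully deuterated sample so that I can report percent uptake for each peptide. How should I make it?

The usual soak in deuterated guanidine assumes that subtilisin stops working at once. Molecules that remain active may instead cut those already unfolded, removing peptides before you ever quench.

Make two controls. Saturate one portion of folded enzyme with an active-site inhibitor, and confirm inhibition by assay before adding denaturant. For a very tight binder, start with a 13-fold molar excess for 30 minutes at 25 °C; weaker inhibitors may need much more. Give the other portion solvent alone, since a covalent inhibitor can hide the catalytic peptide.

Incubate both for about three hours at 25 °C in 6 M deuterated guanidine with reductant, at your labeling deuterium fraction. Quench and analyze them like your samples.

Percent uptake is 100 × (m − m0)/(mFD − m0), using the labeled, undeuterated and fully deuterated centroids. Take mFD from the inhibited tube for vulnerable peptides, and from the other for the catalytic peptide if it survives.

Evidence for this loss is limited to one enzyme, so check whether inhibitor restores any missing subtilisin peptides.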